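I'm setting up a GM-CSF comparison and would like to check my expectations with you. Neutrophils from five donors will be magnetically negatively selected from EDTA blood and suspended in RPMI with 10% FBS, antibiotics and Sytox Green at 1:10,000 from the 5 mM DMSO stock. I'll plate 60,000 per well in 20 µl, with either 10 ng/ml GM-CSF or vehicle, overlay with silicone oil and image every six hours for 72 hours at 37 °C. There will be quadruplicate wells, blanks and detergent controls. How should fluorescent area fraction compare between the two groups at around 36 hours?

Your readout depends on when membranes fail. Untreated neutrophils mostly become apoptotic within about a day and admit Sytox some hours later, while GM-CSF at 10 ng/ml is ample to delay that sequence.

With only 20 µl, I checked whether anything runs out. You have about 220 nmol of glucose, and at roughly 30–60 fmol per cell per hour, you would use 65–130 nmol by 36 hours. Acidification may matter late in the run, but starvation shouldn't erase the protection by then, and the oil limits evaporation while passing gases.

The dye is 0.5 µM, or 10 pmol per well, against roughly 600 pmol of DNA base pairs. Nuclei may therefore dim as more cells die, but one dye per 60 base pairs is still readily visible, and thresholded area tolerates dimming. Assuming 384-well plates, the cells cover roughly 40% of the floor, so area shouldn't saturate either. Your detergent wells will show both limits.

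Expect a clearly lower fluorescent area fraction with GM-CSF than with vehicle at around 36 hours, reflecting delayed death. The size of the gap will vary by donor, and it should narrow towards 72 hours as the treated cells also die.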